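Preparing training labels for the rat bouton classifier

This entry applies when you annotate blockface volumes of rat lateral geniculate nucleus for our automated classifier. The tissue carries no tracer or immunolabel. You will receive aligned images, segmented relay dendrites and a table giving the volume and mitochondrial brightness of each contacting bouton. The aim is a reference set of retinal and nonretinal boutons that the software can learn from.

1. Treat the table as a first screen. Interneuron dendritic terminals, known as F2 boutons, can share the volume and pale mitochondria of retinal boutons. Labels based on those features may teach the software to overcount retinal input.

2. Record mitochondria as pale, dark, ambiguous or absent over a run of sections. Include small boutons, because a size threshold loses retinal candidates. Where mitochondria are absent, view the parent axon and keep the bouton in the total, since dropping it distorts the fractions.

3. Inspect every face of each pale or ambiguous bouton, and label it F2 if it both forms and receives synapses. Spend most of your effort here. Connectivity can expose an interneuron terminal even when flattened vesicles and symmetric synapses cannot be resolved.

4. Follow all other candidates to their source, because an incoming synapse is easy to miss. A dendrite bearing presynaptic sites identifies an interneuron. An axon with pale mitochondria throughout earns a putative retinal label. Flag truncated or uncertain cases as unresolved and withhold them from training.

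5. Audit the triads, where a retinal bouton and its F2 target contact the same dendrite. Errors are most likely here. A "retinal" bouton receiving a synapse from another is probably F2.

6. Log the putative retinal fraction as R/N to (R+U)/N, where R passed, U are unresolved and N is all boutons. This interval covers labeling uncertainty only. Record how many pale boutons were F2, and list fractions by branch order and dendrite type, since pooling can hide large differences.

7. Have a second annotator rate mitochondria in confirmed interneuron terminals, mixed blind among other boutons. The resemblance rests on limited mouse data and is not seen consistently across labs, so it needs testing in our rat tissue. Never import a mouse correction factor.

8. Mark unscreened exports "putative retinal, may include interneuron dendritic terminals" so that nobody treats them as ground truth. Only direct retinal labeling makes the screening unnecessary.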